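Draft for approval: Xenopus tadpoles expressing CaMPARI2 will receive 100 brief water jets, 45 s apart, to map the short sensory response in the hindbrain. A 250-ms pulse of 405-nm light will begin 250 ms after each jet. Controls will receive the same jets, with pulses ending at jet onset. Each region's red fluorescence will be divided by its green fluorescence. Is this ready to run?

**Comments**

Uneven expression between animals is largely handled by your red/green ratio.

What remains untested is the fixed, short gap between provoking a response and capturing it. A detector can peak well after its input, so being prompt may mean catching only the beginning of its rise.

The detector here is CaMPARI2, and an early flash could make a dependable sensory response look slight or erratic. In zebrafish escapes, labeling can be stronger and more uniform with onsets of 500-750 ms than of 250 ms. The likely explanation is that calcium must accumulate and the protein must shift into its convertible form. Findings from other labs are mixed, and tadpoles may differ, so add a pilot before approval.

1. Name the regions expected to respond, and confirm green expression there.
2. Test onsets of 250, 500, 750 and 1,000 ms in about ten tadpoles each, keeping your light dose and controls.
3. For each animal and region, calculate log2 of its ratio divided by the median control ratio.
4. Write the onset giving strong, consistent enrichment into the protocol.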